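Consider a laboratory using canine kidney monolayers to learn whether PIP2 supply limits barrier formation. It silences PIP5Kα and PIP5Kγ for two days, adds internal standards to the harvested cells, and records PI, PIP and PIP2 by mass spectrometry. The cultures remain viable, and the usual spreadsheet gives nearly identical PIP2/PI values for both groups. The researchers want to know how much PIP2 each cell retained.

A lipid's signal is proportional to cell number × amount per cell × recovery. Dividing by its internal standard removes recovery. Dividing next by similarly corrected PI removes cell number, which explains the ratio's precision. Comparing treated with control therefore gives:

R = F(PIP2) / F(PI),

where R is the ratio's fold change and F is a fold change per cell.

Thus R = 1 shows only that both lipids changed equally. If F(PI) were 0.85, it would conceal a 15% PIP2 loss and make constant PIP appear about 18% higher. Such double silencing can lower PI in viable cells, although its generality is unknown.

Before inferring compensation, estimate F(PI) from standard-corrected PI in identically seeded monolayers, checking cell numbers. Use R only if the confidence interval excludes a consequential shift.

Otherwise, divide by independently measured input, which brings its own noise. With coefficient of variation CV, detecting a fractional change d at 80% power requires about 16 × (CV/d)² replicates per group. If the data fall short, retention is undetermined. Turn to 30-minute inhibitor titrations and measure PI again.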